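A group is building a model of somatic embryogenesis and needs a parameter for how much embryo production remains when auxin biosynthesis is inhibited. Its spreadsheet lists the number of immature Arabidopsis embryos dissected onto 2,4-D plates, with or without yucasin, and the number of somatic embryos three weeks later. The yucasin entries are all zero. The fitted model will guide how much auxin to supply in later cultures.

Most people would divide treated yield by control yield and set the parameter to zero. But an explant must survive before it can produce anything, so

Y = S × E,

where Y is embryos per plated explant, S is the surviving fraction and E is embryos per survivor. For treated (t) and control (c) cultures,

Yt/Yc = (St/Sc) × (Et/Ec).

The model needs Et/Ec, which equals the yield ratio only when survival is equal. Direct plating on yucasin can kill every explant. Then St is zero and Et cannot be estimated, however healthy the controls are. These entries are therefore inconclusive.

The remedy must keep St high. Culture all explants for one day on induction medium without yucasin, then transfer them to yucasin or matched DMSO. Try 50, 100 and 150 µM, recording survival separately. Move them off 2,4-D on day 14, count on day 21, and fit Et/Ec at a dose where explants remain alive.

Only one laboratory has described this lethality, so check it by also measuring S after immediate exposure.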